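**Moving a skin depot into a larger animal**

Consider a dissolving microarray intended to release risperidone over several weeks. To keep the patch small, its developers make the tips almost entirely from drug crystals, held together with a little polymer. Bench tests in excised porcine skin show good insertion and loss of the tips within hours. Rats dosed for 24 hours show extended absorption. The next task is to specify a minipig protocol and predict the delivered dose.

It is tempting to retain the rat protocol and allow for slightly poorer insertion. However, a depot requires tips to enter the skin, take up water and part from their backing. For concentrated, sparingly soluble drug, this can take days in a living minipig, probably because its thick skin offers little moisture. Premature removal can therefore cut delivery to almost nothing.

Wear time must be determined in the live target species. Animals wear the final patch and dressing for 24 hours, 48 hours or longer. Investigators inspect the used needles, quantify drug on patches, dressings and wipes, and follow plasma from just before removal through the following weeks. Imaging helps distinguish slow dissolution from shallow insertion. The preferred duration is the shortest tolerated one that leaves no attached tips, brings residual drug to a plateau and sustains exposure afterward.

The absorbed fraction is the ratio of dose-normalized plasma curve areas, patch over intravenous. Loss from the patch can greatly overstate it. Two days is a reasonable first trial, although evidence is sparse and human skin may require less.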